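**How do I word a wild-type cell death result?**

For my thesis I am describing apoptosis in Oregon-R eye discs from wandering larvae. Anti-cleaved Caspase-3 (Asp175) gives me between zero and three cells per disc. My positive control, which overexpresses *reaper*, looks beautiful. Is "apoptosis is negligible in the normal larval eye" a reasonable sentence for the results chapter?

Normal eye discs can look empty with that antibody even when cells are dying, while forced death stains brightly. Your *reaper* control therefore doesn't establish baseline sensitivity. Stain a separate batch of siblings for cleaved Dcp-1 (1:200), add phalloidin and inspect the strip immediately ahead of the furrow. You may find a band of apoptotic progenitors, but experience varies among labs, so check without assuming it. Until then, write that few cells were labeled by a marker that may underdetect normal apoptosis. If Dcp-1 is blank too, report "little detected" rather than "absent."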